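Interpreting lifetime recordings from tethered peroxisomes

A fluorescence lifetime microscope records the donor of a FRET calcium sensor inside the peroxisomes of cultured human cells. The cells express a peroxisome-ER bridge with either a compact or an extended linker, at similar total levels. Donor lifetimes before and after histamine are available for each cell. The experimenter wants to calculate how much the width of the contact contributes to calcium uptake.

The usual calculation subtracts one construct's mean response from the other's, but that difference contains more than width.

Convert lifetime to FRET efficiency, E = 1 − τ/τ₀, where τ₀ is the donor-only lifetime. Then write the rise schematically as

R = F(N, T, P, G, C).

Here N is native contact, T is tether on peroxisomes, P is their position, G is contact geometry and C is cytosolic calcium. Each term implies a step.

**N can mask the bridge.** Constructs that look alike with ACBD5 present may rescue its loss unequally. Therefore, combine both bridges and a non-bridging control with control or ACBD5 siRNA. Deliver siRNA 72 hours and plasmids 24 hours before recording. Verify loss by immunoblot, and detachment by faster movement in 50 ms camera frames, taken before stimulation slows the organelles.

**T and P can change with the linker.** Equal expression fixes neither. Measure each cell's peroxisomal fraction of tether and peroxisome-to-nucleus distance, and compare constructs where T overlaps.

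**R depends on the calcium source.** Give 100 µM histamine in calcium-free buffer, then 1 mM calcium after recovery. Depletion should mainly reduce the first response. Since R is peak minus preceding baseline, and baselines can shift, report all three. Obtain C by repeating with a cytosolic sensor.

The informative contrast is then

I = (R_extended − R_compact) with depletion − (R_extended − R_compact) with control siRNA.

Test this interaction against zero across independent transfections, and again at comparable T and P.

**G remains unmeasured.** Assign an effect to width only when electron microscopy shows distinct gaps and T, P, C and contact extent are comparable. Failing that, assign it to the construct.

This scheme omits linker rigidity and channel exclusion and predicts no optimal width. Experimental support is limited and the matching is unproven, so estimate I in a pilot.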